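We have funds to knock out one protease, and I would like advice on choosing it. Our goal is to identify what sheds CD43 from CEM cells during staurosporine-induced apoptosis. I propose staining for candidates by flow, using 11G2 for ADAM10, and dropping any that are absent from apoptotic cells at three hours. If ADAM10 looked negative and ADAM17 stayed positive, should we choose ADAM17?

No, that filter would discard the responsible enzyme. In this system, apoptosis all but erases 11G2 staining while ADAM10-dependent CD43 shedding rises. The negative stain cannot establish that ADAM10 is absent. That claim would require a measurement independent of the epitope, for which you could try a knockout-validated antibody against an extracellular region outside the disintegrin domain, on unfixed cells.

Base your choice on activity, measured as the CD43 release blocked by the ADAM10 inhibitor GI254023X. Include that inhibitor in your shedding assay, and spend the knockout funds on ADAM10.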